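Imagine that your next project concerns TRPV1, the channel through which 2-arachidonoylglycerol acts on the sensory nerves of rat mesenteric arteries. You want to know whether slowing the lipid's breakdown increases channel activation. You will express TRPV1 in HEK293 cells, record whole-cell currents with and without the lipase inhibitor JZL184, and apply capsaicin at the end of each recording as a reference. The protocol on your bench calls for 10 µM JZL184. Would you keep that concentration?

You should keep it. Think about when that much inhibitor could mislead us. In a rat mesenteric artery contracted with phenylephrine, JZL184 above 300 nM may reduce tone on its own, so there we start at 300 nM and check inhibitor alone against vehicle. Today, however, we are recording current from HEK293 cells, which have no vascular tone to lose. Nor does 10 µM JZL184 detectably change capsaicin-evoked currents in these cells, so your reference response remains usable. Apply 10 µM as written, and compare the currents with those of vehicle-treated cells.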